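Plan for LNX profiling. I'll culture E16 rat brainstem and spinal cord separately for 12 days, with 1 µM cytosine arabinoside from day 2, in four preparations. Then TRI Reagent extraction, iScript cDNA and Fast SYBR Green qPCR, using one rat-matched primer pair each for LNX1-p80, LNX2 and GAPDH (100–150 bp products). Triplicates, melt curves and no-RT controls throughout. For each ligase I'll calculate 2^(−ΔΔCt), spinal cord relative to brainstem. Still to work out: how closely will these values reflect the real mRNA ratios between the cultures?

The calculation compares each transcript with itself in two cultures, so anything a reagent does equally to both cancels. TRI Reagent recovery, iScript priming preferences and SYBR Green brightness per amplicon all fall into this category. Phenol carryover could inhibit one sample, but is unlikely to favour one tissue across four preparations, and the no-RT controls cover genomic DNA.

Failure of the LNX1-p80 primers could make a present transcript look absent. However, rat-matched primers with 100–150 bp products are well suited to fast cycling, and outright failure would give no usable Ct or an abnormal melt curve instead of a credible ratio. Only that outcome would call for testing a known positive template before claiming absence. Imperfect efficiency is more likely, but mild. At 90% efficiency, assuming perfect doubling introduces about 5% error per cycle of difference between samples, so a true ratio of 3.6 would read as 4.

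Cytosine arabinoside does more than leave neurons untouched, since it removes dividing glia and can stress the remaining cells. At 1 µM in both cultures, however, it is a modest, shared treatment, and its effects on LNX are part of the real mRNA content being measured. It would distort the ratio only by shifting GAPDH unequally. Any such difference passes directly into both results, but mimicking a twofold change would require a twofold GAPDH difference, which is unlikely between similar neural cultures in the same conditions. Similar GAPDH Ct values at equal RNA input would confirm this.

The values should therefore be good approximations of the real ratios, to within roughly 20–30% as a working estimate, provided the Ct values are comfortably above the detection limit. Consistent twofold differences would be credible, while 1.2-fold differences would be marginal. They describe each ligase between these cultures, and do not compare LNX1-p80 abundance with LNX2.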